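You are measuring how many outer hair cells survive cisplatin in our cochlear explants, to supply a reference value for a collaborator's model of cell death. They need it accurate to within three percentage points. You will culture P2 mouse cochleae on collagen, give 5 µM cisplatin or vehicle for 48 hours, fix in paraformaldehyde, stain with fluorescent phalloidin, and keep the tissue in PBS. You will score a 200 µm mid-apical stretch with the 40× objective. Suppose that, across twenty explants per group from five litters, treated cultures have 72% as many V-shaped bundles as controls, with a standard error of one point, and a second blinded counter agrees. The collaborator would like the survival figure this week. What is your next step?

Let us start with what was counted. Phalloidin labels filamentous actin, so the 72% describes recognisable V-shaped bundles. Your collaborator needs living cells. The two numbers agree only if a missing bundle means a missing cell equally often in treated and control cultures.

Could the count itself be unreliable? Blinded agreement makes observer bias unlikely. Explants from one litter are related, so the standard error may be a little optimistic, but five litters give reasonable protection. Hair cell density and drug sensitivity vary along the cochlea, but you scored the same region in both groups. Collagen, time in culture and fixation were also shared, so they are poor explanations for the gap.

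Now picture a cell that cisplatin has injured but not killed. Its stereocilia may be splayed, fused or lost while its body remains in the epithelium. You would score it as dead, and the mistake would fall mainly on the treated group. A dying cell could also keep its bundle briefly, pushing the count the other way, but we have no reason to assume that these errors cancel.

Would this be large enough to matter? Four misclassified cells per hundred, in either direction, would break your tolerance. So we must ask of the seventy-two bundles that remain whether each still belongs to a cell. A surface view of actin cannot answer that, however many people count it.

The likely direction does not follow from the facts you have given. It comes from limited experimental evidence on these cultures, in which cisplatin can decapitate hair cells, so that the body is lost while a recognisable bundle stays at the surface. This tends to affect somewhere between one cell in twenty and one in ten, although the rate in your preparation needs measuring. Such remnants would make survival look better than it is.

Your next step is to add a myosin VIIa stain to the stored explants from both groups and score the same stretches again, counting only bundles with an associated body. Step through individual confocal planes, since a projection can place an empty bundle over a neighbouring cell. List bundleless bodies separately for the collaborator. This should take two or three days, and I am fairly confident that intact survival will come out below 72%, possibly by more than the three points allowed.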